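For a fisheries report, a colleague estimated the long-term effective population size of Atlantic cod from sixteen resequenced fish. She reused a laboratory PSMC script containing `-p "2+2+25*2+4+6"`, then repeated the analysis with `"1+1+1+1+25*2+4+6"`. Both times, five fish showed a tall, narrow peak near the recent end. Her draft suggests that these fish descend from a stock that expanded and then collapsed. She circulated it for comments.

The stock interpretation is premature, because both analyses split the first time interval. Although splitting is known for removing false peaks, it can also generate them, and it may do so in only some members of a species. Her two runs could be repeating the same artifact.

The most valuable addition is the unsplit pattern, `"4+25*2+4+6"`, run on all sixteen fish with her other options unchanged. She should then view each fish's three curves on common axes. A peak confined to one interval that goes away in any run is probably spurious.

Even if all five peaks disappear, she should not move the whole dataset to the unsplit setting, since some of the other eleven may need splitting. Each fish should receive whichever pattern leaves its isolated spikes smallest. A useful measure is the interval's population size divided by the larger adjacent value, though there is no established pass mark. Fish that are clean throughout can stay unsplit. Neither a sustained rise nor her stock hypothesis should influence the choice.

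She should next make sure that the ancient history is stable across settings and that fish from the same population give similar selected curves. Bootstraps should use each fish's own pattern. Where a solitary peak withstands all three settings, the report should call the period unresolved. Expansion, structure and admixture become candidates only for robust features several intervals wide.

The revision should display the chosen curves, state the criterion, tabulate the patterns and append the remaining runs. Any recent contrast between fish must also hold when they share a setting.

The evidence for this practice is from a mammal and does not show that smoother means correct, so an SMC++ comparison is worthwhile for cod. Under every setting, the last thousand generations or so are too uncertain to support management advice.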